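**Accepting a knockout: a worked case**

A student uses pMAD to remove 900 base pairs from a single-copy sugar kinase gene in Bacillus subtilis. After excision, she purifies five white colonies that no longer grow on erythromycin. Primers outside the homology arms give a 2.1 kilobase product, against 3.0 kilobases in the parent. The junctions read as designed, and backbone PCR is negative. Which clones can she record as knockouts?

She must first attempt to amplify the gene with two specific primers located within the missing 900 base pairs. Construction can leave a copy at another locus, invisible to junction and vector tests. How often this happens is not established, so she tests all five. A clone qualifies when it yields no internal product but does yield an unrelated control product, with the parent positive and the no-template reaction blank. Any clone giving the internal band is restreaked, retested from fresh DNA and discarded if it remains positive.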